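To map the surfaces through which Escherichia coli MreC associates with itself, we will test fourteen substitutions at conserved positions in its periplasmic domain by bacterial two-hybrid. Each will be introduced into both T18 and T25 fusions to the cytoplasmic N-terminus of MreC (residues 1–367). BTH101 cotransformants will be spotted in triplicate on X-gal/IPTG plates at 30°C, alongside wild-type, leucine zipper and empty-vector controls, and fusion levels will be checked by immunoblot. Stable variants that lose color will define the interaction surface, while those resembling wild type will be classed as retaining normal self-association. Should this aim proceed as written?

The fusion geometry is appropriate, since N-terminal tags leave both cyclase fragments in the cytoplasm while the mutated domain reaches the periplasm. Immunoblots will expose degradation, although a stable protein can still be misfolded. Placing each substitution in both partners also prevents a wild-type fusion from supplying the missing surface.

The harder issue is what blue color requires. Cyclase complementation reports proximity, and BTH101 is an E. coli strain with its own MreC, MreD, RodZ and PBP2. Two mutant fusions could therefore be brought together by native partners even after losing a direct contact. Full-length MreC also retains its membrane anchor and coiled coil, so disrupting one surface may leave a dimer intact while abolishing higher assembly. Because X-gal color accumulates and saturates, either route could make a defective variant look like wild type. The zipper and empty-vector controls would not reveal this.

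False reassurance from blue spots is thus a substantial risk, although how many of the fourteen variants it would affect cannot be predicted. Loss of color is more informative, but could reflect lost binding to a bridging partner.

The aim should proceed in revised form, with the two-hybrid serving as a screen and blue variants described only as showing no detectable defect in this assay. Before any surface is assigned or excluded, both blue and pale variants should be compared with wild type as purified periplasmic domains, measuring oligomerization across a range of concentrations where native partners cannot contribute.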